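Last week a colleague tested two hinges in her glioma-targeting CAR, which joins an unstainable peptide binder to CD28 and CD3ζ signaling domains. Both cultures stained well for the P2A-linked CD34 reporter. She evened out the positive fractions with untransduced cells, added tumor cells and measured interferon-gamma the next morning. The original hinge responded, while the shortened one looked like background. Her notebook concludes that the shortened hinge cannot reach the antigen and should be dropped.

That conclusion is premature, because she never measured the CAR. The reporter can accumulate even when its partner protein barely does, so her matched cultures may have contained very different amounts of receptor. She should probe equal amounts of reduced lysate with an antibody recognizing CD3ζ's cytoplasmic region, including an untransduced control. If native CD3ζ appears near 16 kDa but the heavier CAR band is faint or absent, expression has failed. She should then sequence the construct and remove the reporter cassette. If that restores expression and function, both hinges deserve comparison without it.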